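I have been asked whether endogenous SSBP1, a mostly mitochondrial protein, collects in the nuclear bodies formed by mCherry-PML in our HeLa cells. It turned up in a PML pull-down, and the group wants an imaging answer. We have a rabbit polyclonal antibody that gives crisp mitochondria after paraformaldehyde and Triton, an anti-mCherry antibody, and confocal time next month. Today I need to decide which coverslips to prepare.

The natural first move is to stain for SSBP1, take the mitochondria as proof that the antibody works, and add anti-mCherry to show that antibodies get into the bodies. But would I believe a negative? An antibody can detect its target in mitochondria, nucleoplasm and even cytoplasmic clumps while missing it in nuclear puncta. Anti-mCherry tests only penetration, so it could pass while SSBP1's epitopes stay masked.

I need bodies that I know contain SSBP1, and I need them in the first run.

1. I will make GFP-SSBP1 without the mitochondrial presequence, keeping the antibody's epitopes. Full-length protein would be expected to go to mitochondria.
2. Beside my experimental coverslips and usual controls, I will express it alone and with mCherry-PML.
3. I will stain with the same anti-SSBP1 protocol and a far-red secondary throughout.
4. I will locate puncta by GFP. In both green and far-red, I will calculate (punctum − background) / (nearby nucleoplasm − background).
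5. I will confirm that the antibody recognises diffuse or cytoplasmic fusion in those cells, include weak expressers, and set separate exposures for the much dimmer endogenous protein.

If the antibody follows GFP into PML bodies, a negative endogenous stain means "no detectable enrichment". If only GFP is enriched, the assay is blind and recruitment is undetermined. I would then change fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene, with no guarantee of success. If the fusion never enters PML bodies, the antibody remains unvalidated there.

Seeing an overexpressed, truncated fusion in the bodies would prove neither endogenous recruitment nor binding to PML. The evidence for this kind of failure is thin, and its cause and frequency are unknown, so these coverslips are how I find out about our antibody. I should start cloning today.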